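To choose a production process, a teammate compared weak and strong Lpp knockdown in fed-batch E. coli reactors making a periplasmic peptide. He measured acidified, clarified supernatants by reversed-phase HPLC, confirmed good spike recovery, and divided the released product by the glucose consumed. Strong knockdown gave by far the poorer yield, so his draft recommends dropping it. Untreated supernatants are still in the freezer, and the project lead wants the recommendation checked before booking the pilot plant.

The ranking could be backwards, because the assay may fail specifically under strong knockdown. Such cells shed outer membrane vesicles that probably keep peptide from being extracted by acid. Nearly all the product can go undetected while a free spike is recovered well.

He should heat unfiltered, untreated supernatant from both processes in SDS buffer and run dilutions on Tricine gels beside purified standards and pre-induction samples. After Coomassie staining, he should read the intact band within the linear range. Micrograms per microliter of original supernatant equals g/L. Multiplying by the liquid fraction and broth volume gives grams released, which he can divide by glucose consumed to rank the processes again.

His HPLC values can stand for a process only if they match the gel within replicate error at early, middle and late times. That check matters because the evidence for this failure comes from one peptide and host. Before booking the plant, he should also test purification recovery, since the gel counts enclosed product that may be hard to harvest.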